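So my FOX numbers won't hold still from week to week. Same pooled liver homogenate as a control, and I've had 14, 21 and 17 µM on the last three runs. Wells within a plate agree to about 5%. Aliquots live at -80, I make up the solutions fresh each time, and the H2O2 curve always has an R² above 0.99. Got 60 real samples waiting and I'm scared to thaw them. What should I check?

My first suspect is the H2O2 standard, since a curve made from the wrong concentration still gives an excellent R². Compare the slopes, blanks and raw control absorbances from your three runs. If the control absorbance held steady while the slope moved, it's the standard. If the slope held, look at sample handling.

- Check the H2O2 stock at 240 nm each run (43.6 per M per cm), and dilute it just before use, away from anything that has touched liver, because of catalase.
- Homogenate can make or lose peroxides after thawing. Use single-use aliquots, thaw on ice for a fixed time, and extract promptly into cold methanol containing BHT, with identical spins.
- Colour can develop more slowly in samples than in standards, so fix the incubation time and temperature. Dissolve the iron directly in acid and measure that acid carefully, as the response is sensitive to pH.
- Liver iron and haem add background. Subtract a paired aliquot treated with 1 mM triphenylphosphine for 30 minutes to isolate lipid hydroperoxides.

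Keep the samples frozen until fresh control aliquots agree within about 10 to 15% on three separate days. Then run all 60 in one session, randomized across plates with controls on each. If some drift remains, normalizing to those controls will still let you compare groups. Save spare aliquots at that first thaw.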